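At a glance, the twin vortices in a shallow well fed with acid and base seem driven by the surfactant that those feeds switch on and off. Leave out a surfactant precursor, however, and vortices still form, possibly through buoyancy. Only the clustering of floating droplets needs surfactant. Delivering something can have large effects unrelated to its intended action.

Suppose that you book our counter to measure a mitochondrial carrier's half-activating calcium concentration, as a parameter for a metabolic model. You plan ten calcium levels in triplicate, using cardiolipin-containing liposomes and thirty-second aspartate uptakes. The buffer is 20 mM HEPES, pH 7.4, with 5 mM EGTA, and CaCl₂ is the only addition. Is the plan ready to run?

Your series varies a specific signal and a general physical condition together, so the fit will assign both to the signal. Calcium binding to a sensor corresponds to the surfactant, while the supply of divalent charge corresponds to the feeds. Anionic liposomes deprived of that charge at low salt can lose all measurable uptake, apparently through destabilisation. Your curve could therefore describe membrane rescue, and give the model a constant for an unregulated carrier.

We would ask for changes first. Just as the chemist keeps the feeds running, keep divalent charge present at every point. Form the liposomes with 5 mM EGTA and about 3 mM MgCl₂, and maintain about 1.5 mM free magnesium across the series and washes. Recalculate each mixture, because calcium displaces magnesium from EGTA, and readjust its pH. Include the transport domain alone and a folded calcium-site mutant at the lowest and highest calcium levels. Fit a regulatory constant only if the intact carrier responds and these two do not.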